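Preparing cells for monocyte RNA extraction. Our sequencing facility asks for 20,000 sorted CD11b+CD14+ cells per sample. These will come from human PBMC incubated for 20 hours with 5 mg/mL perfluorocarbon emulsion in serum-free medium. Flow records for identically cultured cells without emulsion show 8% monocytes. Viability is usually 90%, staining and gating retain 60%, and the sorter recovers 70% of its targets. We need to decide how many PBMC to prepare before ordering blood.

1. Budget for 5% of the unlabeled frequency, which here is 0.08 × 0.05 = 0.004. Overnight labeling can shrink the measured monocyte fraction about tenfold or more, even with low-attachment flasks, scraping and good viability.
2. Work backward through every loss. You need 20,000 / (0.004 × 0.90 × 0.60 × 0.70), or roughly 13 million harvested PBMC. Using 8% would suggest only 660,000 and could leave you far short of RNA.
3. Pilot paired labeled and unlabeled cultures from several donors, including any transport, because the allowance rests on little evidence. Replace 0.05 with slightly less than your lowest labeled-to-unlabeled ratio, and use the overall harvest yield to size the blood order.
4. Compare absolute monocyte yields, stain a cold EDTA rinse of each flask, and add CD64 with HLA-DR. These checks distinguish cells left on plastic from cells with dim CD14. Neither cause is established.
5. Describe the RNA as coming from recovered CD14+ cells, because scaling up cannot make them representative of any that were lost.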